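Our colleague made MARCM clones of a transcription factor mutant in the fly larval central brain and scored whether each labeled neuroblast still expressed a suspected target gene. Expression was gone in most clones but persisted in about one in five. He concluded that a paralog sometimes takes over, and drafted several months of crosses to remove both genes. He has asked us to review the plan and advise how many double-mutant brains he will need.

No sample size is useful until we know that there is anything for the paralog to explain. He identified mutants by GFP alone, yet a central brain neuroblast can turn green by heritably inactivating tub-GAL80 without recombining. Its lineage keeps a working allele and would be expected to express the target. The same impostors would turn up among his double mutants and might send him looking for a third gene.

We recommend repeating the single-mutant experiment with a GAL4-independent marker on the GAL80 arm, distal to the FRT. Someone who cannot see the target stain should identify the clones that have lost this marker and record the number retaining it.

Meanwhile, he should raise siblings without heat shock under identical conditions. Their mean number of neuroblast clones per lobe, counting empty lobes, divided by the mean in induced animals, estimates the false fraction. A value near 0.2 could account for all his exceptions. If expression persists in verified mutants, redundancy becomes worth testing alongside perdurance, and that verified frequency should set his sample size.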